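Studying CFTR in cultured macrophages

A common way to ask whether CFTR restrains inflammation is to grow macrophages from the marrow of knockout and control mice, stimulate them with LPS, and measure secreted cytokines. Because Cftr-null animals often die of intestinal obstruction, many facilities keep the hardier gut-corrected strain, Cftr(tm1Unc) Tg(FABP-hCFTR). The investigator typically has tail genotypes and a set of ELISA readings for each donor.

Most investigators would confirm the knockout and read normal cytokine output as evidence that CFTR is dispensable. That inference fails because this strain's macrophages express the human rescue transgene, despite its intestinal promoter, at roughly the RNA level of normal mouse Cftr. Larger groups and transgene-matched controls still leave CFTR on both sides of the comparison.

The essential remedy is to change donors. Use transgene-free Cftr-null mice with wild-type littermates. Where obstruction prevents this, use LysM-Cre deletion with Cre-matched controls, and measure deletion efficiency.

Then examine the differentiated macrophages. On DNase-treated RNA, run a mouse-specific RT-PCR targeting the disrupted region and a second assay detecting human CFTR. Include wild-type macrophages, CFTR-expressing human epithelial cells, and reactions without reverse transcriptase. Check protein with an antibody recognizing both species.

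Describe earlier gut-corrected results as coming from cells that lack mouse Cftr but probably express human CFTR. Whether the human protein actually restores function is unproven, so repeat the experiment in verified deficient cells before drawing a conclusion.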